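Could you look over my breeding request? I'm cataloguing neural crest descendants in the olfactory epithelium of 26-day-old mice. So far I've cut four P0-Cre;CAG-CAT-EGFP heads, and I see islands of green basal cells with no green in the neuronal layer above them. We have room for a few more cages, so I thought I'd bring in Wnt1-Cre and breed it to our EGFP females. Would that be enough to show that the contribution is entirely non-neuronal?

Give the first cages to P0-Cre crossed with ROSA26-lacZ. That combination can label a subset of receptor neurons, while your present reporter can leave them dark next to green cells with either driver. Adding Wnt1-Cre alone could simply repeat the omission. Not every lab gets the same pattern, so run the two reporters side by side.

Next, breed each reporter to a germline deleter and count what share of OMP-positive cells is labelled at 26 days. Anything far short of all of them means you cannot interpret dark neurons. That only tests expression, so also confirm recombination using a Cre that acts at the same stage as P0-Cre. You need both before claiming absence.

Stain with anti-GFP and tyramide-amplified anti-β-galactosidase, judge background from identically treated Cre-negative heads, and section from front to back. If the reporters disagree, sort GFP-negative neurons for genomic PCR. Finding the recombined allele points to failed expression or detection, but missing it doesn't exclude Cre exposure.

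Then put Wnt1-Cre on the validated reporter, and check for local Cre expression before calling positives crest-derived.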